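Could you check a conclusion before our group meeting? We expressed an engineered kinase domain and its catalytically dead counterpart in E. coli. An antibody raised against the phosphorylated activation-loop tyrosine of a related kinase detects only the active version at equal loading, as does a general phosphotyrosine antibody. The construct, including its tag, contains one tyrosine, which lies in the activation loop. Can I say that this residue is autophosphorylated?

Yes, report autophosphorylation of the activation-loop tyrosine. An active-versus-dead comparison leaves the residue open when other tyrosines could supply the signal, since the dead enzyme loses autophosphorylation at all of them. That is probably why the phospho-HIPK2 (Tyr361) antibody detects bacterial DYRK1A even with Tyr321 replaced, despite the similar epitope and its published use. Your construct has just one tyrosine, so the phosphotyrosine has only one possible location. Show both blots with the loading control, and mention the single tyrosine on the slide.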